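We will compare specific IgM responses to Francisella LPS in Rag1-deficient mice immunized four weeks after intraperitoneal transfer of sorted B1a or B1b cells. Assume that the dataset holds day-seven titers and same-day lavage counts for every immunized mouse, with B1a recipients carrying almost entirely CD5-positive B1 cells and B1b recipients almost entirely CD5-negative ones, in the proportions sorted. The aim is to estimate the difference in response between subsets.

The groups will be compared directly. Attribution fails when B1a recipients come to hold both subsets, which happens in some laboratories' hands. Here, counts from the very mice that supplied the sera show that each group retained its sorted phenotype through the endpoint, so no further experiment is needed.

We will log-transform the titers, treat each mouse as one observation and calculate the difference in group means with a Welch 95% confidence interval. We will back-transform these values and report the geometric mean ratio as the comparison of B1a and B1b responses.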